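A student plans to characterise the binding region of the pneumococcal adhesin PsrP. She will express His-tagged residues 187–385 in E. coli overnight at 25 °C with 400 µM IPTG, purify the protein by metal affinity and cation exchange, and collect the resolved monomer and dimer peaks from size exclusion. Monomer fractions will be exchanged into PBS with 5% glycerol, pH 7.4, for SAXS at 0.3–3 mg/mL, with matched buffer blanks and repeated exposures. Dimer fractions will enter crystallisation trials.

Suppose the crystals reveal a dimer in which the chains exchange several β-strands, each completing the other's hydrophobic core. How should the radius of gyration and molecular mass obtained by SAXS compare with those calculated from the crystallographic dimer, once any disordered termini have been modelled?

SAXS reports on the particles in the solution being measured. Forward scattering divided by mass concentration gives their molecular mass, and the fall in intensity at low angles gives their radius of gyration, Rg. Here, SAXS uses the monomer peak, whereas the crystals come from the dimer peak. The exchanged β-strands indicate a domain-swapped dimer, whose corresponding monomer would complete its core with its own strands.

Could the monomer fraction re-form dimers before measurement? That would require exchange within hours or days in mild buffer. Swapping several core strands means breaking many hydrogen bonds and substantially unfolding both chains, which is normally very slow without heat, denaturant or extreme pH. The resolved size-exclusion peaks also indicate slow exchange on the timescale of the run. The dimers most likely formed as the protein folded during overexpression, and PBS with glycerol at pH 7.4 and no more than 3 mg/mL gives little reason to expect further conversion. The sample should remain essentially monomeric.

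The SAXS mass should therefore be about half that of the crystallographic dimer. For 199 residues plus a tag, a rough estimate is 22 kDa, compared with 44 kDa for the dimer. The measured Rg should also be clearly smaller, although it will not be halved. For similarly shaped compact particles, halving the mass gives about 0.8 times the Rg, with the actual ratio depending on the dimer's elongation and the disordered termini.

Both values should stay nearly constant across the concentration series. The curve calculated from the dimer will fit poorly even with its termini modelled, while a closed monomer, built by returning the exchanged strands to their own chain, should fit much better.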